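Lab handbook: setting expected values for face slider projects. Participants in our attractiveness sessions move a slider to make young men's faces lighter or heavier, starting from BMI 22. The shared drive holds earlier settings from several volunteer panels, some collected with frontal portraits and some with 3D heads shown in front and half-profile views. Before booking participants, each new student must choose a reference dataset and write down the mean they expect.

Choose the dataset whose stimulus format matches yours.

1. Match format ahead of panel or prototype faces, because those barely move the optimum.
2. If only portraits are suitable references for two-view 3D, add about 1.4 BMI units. The apparent preference for slimming may vanish.
3. Verify the offset by averaging paired differences from raters doing both formats in randomized blocks, since it rests on a few young white male faces.
4. Compare each format with 22 before pooling, because portraits alone can pull the combined mean down.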